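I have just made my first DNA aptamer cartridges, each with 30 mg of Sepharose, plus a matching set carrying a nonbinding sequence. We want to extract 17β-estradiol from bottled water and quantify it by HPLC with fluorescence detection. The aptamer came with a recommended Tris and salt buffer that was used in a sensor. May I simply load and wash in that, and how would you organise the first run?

Use the recommended buffer. I would hesitate if you were extracting a metal such as lead, because DNA can hold divalent cations without recognising them, and a sensor buffer may leave that background intact. There I would start with magnesium chloride alone. Estradiol is neutral at ordinary binding pH, so the charged backbone does not attract it in that way. Your priority is to preserve the conditions in which the aptamer folds.

Equilibrate both kinds of cartridge with 5 mL of buffer. Apply 1 mL of standard in that buffer, keeping solvent from the stock below about 1% and the estradiol well below the molar amount of aptamer. Rinse with 1 mL, then elute with aqueous acetonitrile, trying about 40% first.

Assay each fraction and express its estradiol mass as a percentage of the mass applied. The nonbinding cartridge will show any ordinary hydrophobic sticking. If the aptamer gives high recovery and that cartridge gives little, move on to spiked bottled water adjusted to the same buffer composition.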